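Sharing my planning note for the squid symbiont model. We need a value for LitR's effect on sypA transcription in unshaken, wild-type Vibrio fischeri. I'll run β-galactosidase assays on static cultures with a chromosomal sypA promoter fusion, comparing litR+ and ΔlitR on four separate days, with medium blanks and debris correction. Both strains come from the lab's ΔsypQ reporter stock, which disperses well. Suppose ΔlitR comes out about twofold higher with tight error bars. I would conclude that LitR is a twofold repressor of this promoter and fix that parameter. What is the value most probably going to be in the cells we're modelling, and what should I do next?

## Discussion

Four separate days, blanks and debris correction should make a twofold difference real in the strains assayed, and a chromosomal fusion avoids copy number effects. My question is whether that ratio carries over to cells with intact sypQ.

SypQ is needed to make the symbiosis polysaccharide, so the convenient dispersal comes from removing an output of the pathway being measured. That would matter little if neither strain normally formed a biofilm. But the target is an unshaken culture, and LitR restrains biofilm formation, so with sypQ intact I expect ΔlitR to build more pellicle and aggregates than its parent.

Is that difference large enough to affect expression? Oxygen dissolves to only about 0.2 mM, and densely packed cells can exhaust it within tens of micrometres. Diffusion across a centimetre of still medium takes many hours, while consumption takes minutes. Position within a pellicle can therefore change growth, signalling and reporter accumulation by at least the twofold being measured. The deletion removes much of this structure from both strains, and tight error bars cannot reveal what is missing.

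The direction is harder to judge. Retained autoinducer could strengthen LitR activity in aggregates. However, the strain that should aggregate most has no LitR to respond, and burying its cells in matrix would probably limit their expression. Blocking polysaccharide assembly may also disturb the envelope and alter syp signalling. On balance, I expect the ratio to shrink when sypQ is restored.

My best guess for the modelled cells is an effect below twofold, possibly close to one. I hold that direction loosely, but am fairly sure the parameter should not be fixed yet. Next I would measure litR+ and ΔlitR in a sypQ+ background alongside the existing pair, under the same static conditions, harvesting whole cultures and normalising to total protein because clumps distort optical density. The sypQ+ ratio is the one to use.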